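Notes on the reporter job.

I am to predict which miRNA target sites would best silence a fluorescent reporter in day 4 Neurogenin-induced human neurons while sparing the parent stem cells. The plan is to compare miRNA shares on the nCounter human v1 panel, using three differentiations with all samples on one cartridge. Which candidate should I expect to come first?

A batch effect between cartridges can't arise, since there is only one.

What bothers me is letting a single readout define the candidates. Methods that lose certain sequences lose them every time, and promote whatever remains. Short-read bacterial assemblies drop transfer RNA genes lying in long repeats, for example, and deeper sequencing doesn't restore them.

My counts could likewise put a runner-up first and cost me the strongest candidate. Biology suggests miR-124, but v1 can fail to detect it even when qRT-PCR indicates that it dominates these neurons and is plentiful enough in the parent stem cells that its sites might not spare them. The evidence is narrow, and the failure unexplained.

I'll hold back RNA from both cell states and assay miR-124 whatever the table says, plus miR-302a and miR-96 as anchors where both platforms read them well. I'll take anchor counts × 2^(anchor Cq − miR-124 Cq), average across anchors, flag the value as qPCR-derived, and recompute every share before recommending sites.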